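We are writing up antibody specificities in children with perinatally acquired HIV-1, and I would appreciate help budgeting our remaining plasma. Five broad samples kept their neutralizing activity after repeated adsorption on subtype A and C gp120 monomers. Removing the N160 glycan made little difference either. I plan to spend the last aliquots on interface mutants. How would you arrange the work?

Put the N332 glycan supersite ahead of the interface, because nothing you have done excludes it. Plasma antibodies can depend on those glycans while binding poorly to soluble gp120.

1. Reserve most of the volume for five or six sensitive pseudoviruses from different subtypes. Titrate each parent beside its single and double supersite knockouts. The doubles catch antibodies that switch to a neighboring glycan.

2. Divide parent ID50 by knockout ID50. Reproducible losses in at least four backgrounds support N332 dependence despite the adsorption result.

3. Include mutants at 166, 169 and 171, since apex responses often do without N160.

4. Use what remains on unexplained samples, testing interface mutants and competition with a gp41 membrane-proximal peptide.

5. Report the dominant site by median loss and share of viruses affected, or call it mixed or unresolved. These are dependencies, and proving epitopes takes monoclonals.

Depending on the cohort, roughly half of N332 plasmas may resist adsorption, or hardly any. Run the knockouts on your well-depleted samples too, and see where your cohort falls.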